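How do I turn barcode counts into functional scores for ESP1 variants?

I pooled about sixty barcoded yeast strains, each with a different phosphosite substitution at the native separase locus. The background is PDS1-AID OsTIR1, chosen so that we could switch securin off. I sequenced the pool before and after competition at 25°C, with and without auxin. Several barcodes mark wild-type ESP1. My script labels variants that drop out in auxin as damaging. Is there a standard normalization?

For each condition, calculate s = [ln(variant/WT) at the end − ln(variant/WT) at the start] / elapsed time. Then take d = s(auxin) − s(untreated).

The bigger issue is what the sign means. Auxin may leave enough securin for separase to become active but too little to hold it back. In that state, weak variants win the competition and hyperactive ones disappear, so your script would mislabel them.

Anchor the scale with two additional barcoded versions of the parent, one carrying centromeric wild-type ESP1 and the other empty vector. Compete them under plasmid selection, using an auxin dose that slows the parent without stopping it and otherwise matching your screen. Calculate d for extra ESP1 relative to vector.

A clearly negative value shows that more separase costs fitness. You can then annotate negative variants as candidates for increased activity and positive ones as candidates for decreased activity. A positive control value invalidates that mapping, while a value near zero gives no direction.

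Set aside variants that are sick without auxin, because severe alleles may behave differently. Support for this interpretation is narrow, so retest hits individually and image spindle elongation.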